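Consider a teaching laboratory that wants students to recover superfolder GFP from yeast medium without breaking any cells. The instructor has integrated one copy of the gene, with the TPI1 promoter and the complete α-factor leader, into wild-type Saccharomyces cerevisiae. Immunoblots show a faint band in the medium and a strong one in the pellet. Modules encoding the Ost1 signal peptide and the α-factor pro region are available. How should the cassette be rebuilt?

Attach the Ost1 signal peptide directly to mature GFP, retaining the signal peptidase cleavage site and leaving out the pro region, Kex2 site and spacer.

Using both modules seems sensible, but their benefits overlap. For this protein, the pro region chiefly compensates for poor posttranslational entry into the endoplasmic reticulum (ER). Ost1 acts cotranslationally and removes that obstacle by itself. Although the hybrid leaves the ER sooner, more of its GFP is carried to the vacuole by the sorting receptor Vps10, and less reaches the medium. The penalty depends on the host. In Pichia pastoris, vacuolar GFP is negligible and the hybrid performs well.

Because laboratories report mixed results, verify the choice by blotting cells and medium from single-copy integrants at the intended expression level. A fluorescent ER is not in itself grounds for adding the pro region. For any other cargo, including another fluorescent protein, test Ost1 alone, the hybrid and the complete α-factor leader together, assessing yield by band intensity and processing by size or mass spectrometry.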